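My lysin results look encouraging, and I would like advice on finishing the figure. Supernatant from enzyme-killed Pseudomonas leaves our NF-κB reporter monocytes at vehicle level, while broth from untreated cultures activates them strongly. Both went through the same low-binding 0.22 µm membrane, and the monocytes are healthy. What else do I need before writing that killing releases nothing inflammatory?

Repeat the assay with supernatant that has never touched a membrane. Filtration can erase a severalfold response, perhaps because lysin binds the active molecules into particles that even low-binding filters retain. Your broth control lacks lysin and cannot exclude this.

First plate 100 µL of fresh supernatant, neutralizing leftover enzyme, and proceed only if it is colony-free after at least overnight incubation at 37°C. Then test it beside a filtered portion of the same batch, since few data show how general the effect is. Build the figure around the unfiltered values.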